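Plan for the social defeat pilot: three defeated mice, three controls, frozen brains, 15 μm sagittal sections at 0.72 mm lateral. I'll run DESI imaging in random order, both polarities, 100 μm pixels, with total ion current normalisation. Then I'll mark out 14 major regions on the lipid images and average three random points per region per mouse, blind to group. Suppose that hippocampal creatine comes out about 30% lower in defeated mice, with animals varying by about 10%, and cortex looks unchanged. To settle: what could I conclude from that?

My first question is whether the points really belong to the hippocampus, since different lipids highlight different borders. At 0.72 mm lateral, however, the hippocampus is distinctive, outlined by white matter and ventricle, and many pixels across. A border error of a pixel or two would affect few points. Producing a 30% drop would require substantial misassignment concentrated in one group, which is unlikely with blind marking. Three points sample its layers sparsely, but that noise is already included in the 10% variation between animals.

Next I consider what the signal represents. It is creatine relative to total ion current, so a rise in other ions could lower it. Normalisation alone would need the total to rise by roughly 40% specifically in the hippocampus, which is unlikely and easily checked in the raw data. Phosphocreatine also converts rapidly to creatine after death, so the measurement probably approximates the combined pool. Unchanged cortex argues against a general handling or instrument difference, as does the random run order.

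Then I size the effect. With three mice per group and a 10% standard deviation, the standard error of the difference is about 8 percentage points. That gives p of roughly 0.02 and a 95% interval of roughly 7 to 53% lower. This is meaningful if hippocampal creatine was chosen beforehand, but much weaker if it was picked from 14 regions and many ions.

I would conclude that the pilot gives credible preliminary evidence of lower relative hippocampal creatine after social defeat, with no detectable cortical change. It would not yet establish hippocampal specificity, impaired energy metabolism or a cause of the behaviour. I would check the whole-region average in the existing images, then confirm the finding in a new cohort by LC-MS with labelled creatine, directly comparing the hippocampal and cortical effects.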